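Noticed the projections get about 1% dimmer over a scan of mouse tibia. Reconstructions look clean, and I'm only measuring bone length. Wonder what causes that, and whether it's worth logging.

It's most likely slight drift in the X-ray tube's output as it warms, and 1% won't affect bone length, which depends on geometry rather than brightness. It's only worth a line in the scan log, so that you'd notice if it grew.

If you're curious, plot the mean of an empty patch of air through the projections:

1. A fall that levels off, and is largest in the first scan of the day, suggests tube warm-up. Running the source for 15 to 30 minutes beforehand usually reduces it.
2. A drift that persists with a warm tube may be the detector's response changing with temperature or exposure. Fresh dark and flat fields before scanning help keep it calibrated.
3. Steady air values mean the dimming is just the bone or holder presenting a different thickness as it rotates, which needs no fix.

I'd only mention it to whoever maintains the scanner if it reaches several percent, starts jumping, or you move on to measuring mineral density.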